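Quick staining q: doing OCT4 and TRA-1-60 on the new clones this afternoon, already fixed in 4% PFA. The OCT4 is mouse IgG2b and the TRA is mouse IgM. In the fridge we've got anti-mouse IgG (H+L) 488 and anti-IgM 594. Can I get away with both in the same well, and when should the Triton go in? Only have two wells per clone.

Not cleanly, because anti-IgG (H+L) also binds IgM light chains, turning TRA-1-60 green too. I'd stain one marker per well:

1. Give only the OCT4 well 0.1% Triton for 10 minutes, since TRA-1-60 is on the surface.
2. Block both in 3% BSA for 30 minutes.
3. Add primaries for 1 to 2 hours at room temperature, then wash three times.
4. Add the matching secondaries at 1:500 for 45 minutes, wash and add DAPI.

If you need both together, finish TRA-1-60 and its 594 first, refix for 10 minutes, then permeabilise, block and stain OCT4. Expect some surface green and score only nuclear signal as OCT4. For a clean double stain, borrow an IgG2b-specific 488 and check that your 594 is mu-chain specific.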